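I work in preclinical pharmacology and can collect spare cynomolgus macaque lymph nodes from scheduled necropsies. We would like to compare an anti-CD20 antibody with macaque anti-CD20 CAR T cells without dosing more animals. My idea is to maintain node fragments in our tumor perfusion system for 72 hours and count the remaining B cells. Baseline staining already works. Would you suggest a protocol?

Build every arm around tissue held in 0.5% agarose. In the collagen sponges normally used for tumors, node fragments leak lymphocytes and survive worse, which can be mistaken for treatment effects.

Keep some tissue for fresh measurements. Use 300 µL of agarose at 40 °C per four 3 mm fragments, allow it to solidify, and install it with 10 mL of medium. Program alternating 3 mL strokes at 1 mL/min, separated by five seconds.

Dose through the medium at hour 24 with antibody, isotype control, CAR T cells or untransduced cells. Label the T cells with CFSE and match their number to the resident B cells (total cells × B cell fraction). The cell arms stay embedded too. Although pore size argues against entry, a sparse population of CAR T cells reaches embedded human tissue and lowers B cell numbers over two days.

At hour 72, compare live B cells with each treatment's control. Experience is limited and comes from human tissue, so pilot viability and cell shedding, and confirm that both treatments penetrate by staining sections.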